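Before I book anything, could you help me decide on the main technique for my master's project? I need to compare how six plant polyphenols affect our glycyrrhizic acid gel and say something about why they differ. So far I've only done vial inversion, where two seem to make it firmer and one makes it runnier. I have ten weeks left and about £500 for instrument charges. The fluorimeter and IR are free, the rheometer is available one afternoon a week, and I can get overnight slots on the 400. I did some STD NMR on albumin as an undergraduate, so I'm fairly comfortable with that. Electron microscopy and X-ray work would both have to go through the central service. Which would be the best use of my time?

Make rheology your main technique, since it measures the differences you need to explain. Six polyphenols plus a blank in triplicate is 21 samples, or about five afternoons, so book now. Run frequency sweeps at around 0.1% strain, then strain sweeps, matching molar loading, pH, cosolvent and gel age. The pH matters especially, as it alone can change this gel's stiffness.

For the why, use overnight STD on one strengthener, the weakener and one inactive compound, with controls lacking gelator. Add an ordinary spectrum with a standard, because tightly bound polyphenol can lose signal yet give little STD. Unlike albumin, fibres have no fixed number of sites and additives may join them, so lower gelator STD needn't mean displacement or softening. Read it alongside dissolved gelator, where less than in the blank suggests more network.

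IR is a free fallback, whereas polyphenol absorption makes fluorescence awkward. Save any spare money for electron microscopy on the blank and two extremes around week six.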